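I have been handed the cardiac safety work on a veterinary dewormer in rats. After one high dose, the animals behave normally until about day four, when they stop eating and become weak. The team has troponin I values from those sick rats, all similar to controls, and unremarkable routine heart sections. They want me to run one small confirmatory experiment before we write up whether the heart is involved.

Above all, I must bleed the rats while they still look healthy. Troponin can rise and clear before illness, leaving normal blood and a damaged heart. Routine sections can miss that damage too, so neither existing result settles anything. I'll sample treated and vehicle groups at about 24 and 48 hours, plus 6–8 hours if numbers permit. Whether the rise fades after 36 hours or lasts through 48 varies between labs, and these times come from other species, so I'll check them with a rat time course.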